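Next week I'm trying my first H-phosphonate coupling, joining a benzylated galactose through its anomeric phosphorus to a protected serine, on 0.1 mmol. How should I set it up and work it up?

Run the coupling and oxidation in one flask, using pivaloyl chloride followed by iodine, because the intermediate diester is too fragile to purify comfortably. I'm assuming you have the galactosyl H-phosphonate as its triethylammonium salt. Beforehand, get fresh pivaloyl chloride and anhydrous pyridine, and make 1 M triethylammonium bicarbonate (TEAB) by bubbling carbon dioxide through ice-cold aqueous triethylamine to about pH 8.

Combine the sugar (0.1 mmol) and serine (0.12 mmol), coevaporate three times from 2 mL of dry pyridine, and leave under high vacuum for an hour. Dissolve in 1 mL of pyridine under nitrogen, cool in ice and add pivaloyl chloride (31 µL, 0.25 mmol). Stir for 10 to 20 minutes at room temperature. TLC in 9:1 dichloromethane/methanol with 1% triethylamine should show the salt giving way to a faster spot. If it stalls, water is the likely cause, so add one more equivalent of activator. Large excesses and long waits encourage side reactions.

Have iodine (51 mg, 0.2 mmol) ready in 1 mL of 95:5 pyridine/water, add it straight away and stir for 20 to 30 minutes. By phosphorus NMR, the two intermediate signals around 8 to 10 ppm should become one per anomer near or just below 0 ppm. If they linger, a few equivalents of triethylamine will speed things up, but be sparing with Fmoc serine.

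Dilute with 20 mL of dichloromethane, wash with cold 10% sodium thiosulfate until the iodine colour disappears, then wash twice with TEAB. Back-extract the aqueous layers, dry over sodium sulfate and concentrate below 30 °C, chasing the pyridine with toluene. Avoid acid washes, which cleave the anomeric phosphate, and strong base, which eliminates phosphate from serine.

Run a short column the same day, using 0 to 10% methanol in dichloromethane with 1% triethylamine, and evaporate the fractions promptly. A final TEAB wash gives a uniform salt and sharper spectra. Store it dry at −20 °C.

If the yield is poor and you find a very polar sugar whose H1 no longer couples to phosphorus, check for pyridinium signals in the proton NMR. Pyridine can displace the phosphorus group from reactive sugars, though yours may be unaffected. If it has, use hindered 2,6-lutidine for both stages, allowing about a day for coupling and following it by phosphorus NMR.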